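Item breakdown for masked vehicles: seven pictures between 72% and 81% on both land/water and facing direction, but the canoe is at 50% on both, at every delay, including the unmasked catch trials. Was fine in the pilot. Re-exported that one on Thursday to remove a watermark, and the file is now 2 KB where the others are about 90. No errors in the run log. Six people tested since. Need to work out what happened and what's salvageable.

Thursday's export almost certainly produced a blank or nearly blank image. Chance on both judgements even unmasked means there was nothing useful to see, and a valid but empty file would load without errors. Most likely I exported only the watermark layer or an empty selection. Otherwise, the transparency changed and the canoe disappears against the background.

First I'll save a copy of the 2 KB file, open it, and display it through the experiment script. Blank in both means a bad export, while visible only in the viewer means a transparency or format problem. Splitting canoe accuracy by session date should confirm that the drop starts on Thursday.

Canoe trials from those six people are lost, but their other seven pictures should be usable, as should any earlier sessions. I'll exclude those trials, record why, and check that the results hold with the canoe dropped for everyone. Losing it unbalances land and water, so I'll use d-prime and check for a shift in response bias. The six only need replacing if I need complete item sets.

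Before the next participant, I'll re-export from the original, matching the others' dimensions and format, and check both facing directions on the rig, masked and unmasked. I'll also add a startup check that rejects images with almost no pixel variation.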